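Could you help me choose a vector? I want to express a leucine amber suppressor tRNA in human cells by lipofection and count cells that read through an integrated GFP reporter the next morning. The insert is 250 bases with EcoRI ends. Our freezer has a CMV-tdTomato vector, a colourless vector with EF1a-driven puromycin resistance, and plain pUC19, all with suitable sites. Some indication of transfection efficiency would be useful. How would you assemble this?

Start with what each backbone would be doing inside the cell. Two of them bring a busy transcription unit of their own, and such passengers can affect an insert even though another polymerase transcribes it. One idea, still unproven, is that the combination sends the DNA to an unsuitable place in the nucleus.

Your insert needs Pol III, while tdTomato and puromycin resistance use Pol II. With a CMV marker close by, the share of cells showing suppression can drop severalfold, ending below 2% at 20 hours. Pointing the genes toward each other is no better than placing them head to tail. You would probably see plenty of red cells and a few convincingly green ones, and underrate your tRNA. I'd suspect the colourless vector too, because its resistance gene is transcribed whether or not you add the drug.

So clone into pUC19, and co-transfect the tdTomato vector as your delivery marker. Separate plasmids should avoid the loss, but that needs confirming. Run the tRNA plasmid with and without the marker plasmid, holding tRNA gene copies constant and making up the mass with empty pUC19. Add a tdTomato-only well to measure background readthrough. At about 12 hours and again at harvest, record the green percentage of all live cells separately from their brightness, and use the percentage to decide how many cells to plate.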